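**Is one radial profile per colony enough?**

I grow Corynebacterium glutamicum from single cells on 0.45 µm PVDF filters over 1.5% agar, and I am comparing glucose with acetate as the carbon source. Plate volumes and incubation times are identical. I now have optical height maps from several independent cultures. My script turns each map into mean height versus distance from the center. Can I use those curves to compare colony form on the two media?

Yes, your script suits this experiment. The deciding detail is the species, because *C. glutamicum* is nonmotile and has no flagella.

People using the same arrangement with swimming E. coli K-12 have an extra job. Their cells remain mobile on top of the filter despite the solid plate, and the colonies develop asymmetrically, so they need a flagellin knockout for reproducible profiles. Your organism cannot move that way, and you can carry on with your present strain and data.

Level each map against the exposed filter, exclude colonies that touch a neighbor or the filter edge, and run the radial average. Plotting a few individual transects over the result is an easy way to catch a misplaced center. Show the curves by culture, then compare summit height, footprint and flank steepness between media.

When interpreting them, remember that carbon source can affect growth rate. Colonies of equal age may differ in size, so report their dimensions together with any difference in curvature.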